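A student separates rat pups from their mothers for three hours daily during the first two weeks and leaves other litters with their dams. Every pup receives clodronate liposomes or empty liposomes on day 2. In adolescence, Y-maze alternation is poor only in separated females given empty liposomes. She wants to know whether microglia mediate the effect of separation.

1. Why is the usual reading, that rescue proves mediation, unsafe?

Empty liposomes can change neonatal microglia. Clodronate might therefore prevent an impairment requiring both separation and this extra insult, although direct evidence is lacking.

2. What should she add to find out?

She needs saline and uninjected animals, both separated and normally reared, alongside her liposome groups.

3. Which outcome would support her original idea?

Separated minus normally reared scores should be similarly negative in uninjected, saline and empty-liposome females, and nearer zero with clodronate, judged by confidence intervals on the differences between effects.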